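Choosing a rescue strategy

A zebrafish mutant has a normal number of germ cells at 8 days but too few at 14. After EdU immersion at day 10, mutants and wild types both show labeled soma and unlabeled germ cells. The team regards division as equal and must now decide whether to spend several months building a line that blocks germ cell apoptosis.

Postpone that investment, because reduced division has not been excluded. EdU can miss multiplying larval germ cells despite strong somatic labeling, so two zeros may conceal a large difference.

Stain stage-matched day 10 larvae for Vasa and tyramide-amplified phospho-histone H3, which is independent of uptake. Compare the percentage of germ cells with nucleus-wide signal. A lower mutant value favors rescuing proliferation, whereas excess cleaved caspase 3 favors blocking death.

Laboratories disagree about this EdU failure, so check whether your wild-type germ cells increase in number while remaining unlabeled.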